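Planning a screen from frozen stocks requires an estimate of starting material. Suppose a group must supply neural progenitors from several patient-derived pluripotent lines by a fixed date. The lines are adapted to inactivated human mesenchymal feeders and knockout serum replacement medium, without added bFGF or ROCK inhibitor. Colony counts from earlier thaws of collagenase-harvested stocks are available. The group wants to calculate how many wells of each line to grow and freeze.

A quick extrapolation from those counts could overstate the wells required, because it treats poor clump recovery as a property of the lines. In this culture system, freezing Accutase single cells can return more colonies, even though most individual cells die. Trying to hasten recovery with bFGF makes matters worse, since it inhibits colony formation from single cells on these feeders.

Settle the harvest before doing the calculation. Treat PBS-washed cultures with Accutase, 1 ml per well of a six-well plate, at 37°C until they disperse readily. Pipette gently, add 4 ml of medium, strain, count, and collect at 200 × g for five minutes. Freeze one well per vial in DMSO, alongside matched clump controls. Revive both in triplicate on fresh mesenchymal feeders, withholding bFGF throughout.

Near day 12, count undifferentiated colonies positive for alkaline phosphatase. For each line and preparation, calculate:

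Wells to freeze = colonies required × fraction of a harvested well seeded per recovery well ÷ mean count.

Round up and allow a reserve. Local measurement is essential because the advantage is only thinly documented. Confirm karyotype and pluripotency before neural induction.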